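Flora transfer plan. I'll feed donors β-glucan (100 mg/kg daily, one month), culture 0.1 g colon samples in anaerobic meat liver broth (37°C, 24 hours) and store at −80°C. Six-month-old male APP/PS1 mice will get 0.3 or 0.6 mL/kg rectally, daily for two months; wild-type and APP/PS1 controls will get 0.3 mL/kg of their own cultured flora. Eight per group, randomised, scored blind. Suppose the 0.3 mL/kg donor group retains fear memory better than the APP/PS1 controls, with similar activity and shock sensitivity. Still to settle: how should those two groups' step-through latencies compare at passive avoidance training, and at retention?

The two sessions measure different things. At training, a mouse placed in the lit compartment hasn't yet been shocked, so its latency reflects its preference for the dark, its anxiety and its willingness to move. At retention, the same mouse has a reason to stay out, and better memory of the shock makes it wait longer.

The main thing that could blur this is a non-memory effect of the flora. Sluggish mice would enter late, and mice that felt the shock more would learn a stronger aversion. You've stipulated similar activity and shock sensitivity, though, and both groups get the same volume and rectal handling. A change in light-dark anxiety remains possible, but one large enough to explain a substantial retention gap should also show up in the training latencies.

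The other consideration is the cutoff. If the shock is strong enough that nearly every mouse stays out for the whole test, a real memory difference will be hidden. APP/PS1 mice will be about eight months old by then, when a deficit is commonly detectable, so with a conventional mild shock the controls should enter early enough to leave room for improvement.

I would expect short, similar latencies in the two groups at training, roughly tens of seconds depending on your apparatus. At retention, typically 24 hours later, the 0.3 mL/kg donor group should have longer step-through latencies than the APP/PS1 controls, shifting towards the wild-type values. Both groups may wait longer than they did at training, but the increase should be greater in the donor group. Fix the cutoff beforehand, commonly at 300 seconds, and treat mice that never enter as censored at that time.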